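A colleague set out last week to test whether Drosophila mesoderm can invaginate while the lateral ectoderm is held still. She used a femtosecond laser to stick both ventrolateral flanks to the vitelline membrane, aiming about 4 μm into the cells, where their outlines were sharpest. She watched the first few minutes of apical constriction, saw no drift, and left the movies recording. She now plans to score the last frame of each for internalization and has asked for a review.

The aiming depth needs to change. Spots placed 4 μm into the cells should resist at first, then detach and allow more normal movement. An internalized mesoderm in the last frame could therefore have entered after release, wrongly suggesting that ectoderm movement is dispensable.

Her early check cannot exclude this. Even free ectoderm barely moves until about six minutes after ventral cells have lost 20% of their apical area.

She should repeat the experiment with the focus at the interface between epithelium and vitelline membrane, refocusing along each anterior–posterior row as the egg curves. With a 1,030 nm, 50 MHz laser and a 1.1 NA water objective, she can start at about 200 mW at the filled back aperture and 40 ms per exposure. The depth advice comes from practical experience without measured failure rates, so each embryo still needs checking.

For both old and new movies, she should follow each row through invagination on a kymograph. Resumed ventral movement on either side ends the period that counts as bilateral restraint.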